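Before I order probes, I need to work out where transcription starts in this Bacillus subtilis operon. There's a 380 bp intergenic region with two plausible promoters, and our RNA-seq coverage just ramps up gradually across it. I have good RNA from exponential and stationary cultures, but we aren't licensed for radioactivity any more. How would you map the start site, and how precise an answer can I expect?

I'd use template-switching 5′ RACE on both cultures. Reverse transcribe about 1 µg of DNase-treated RNA with a primer 150 to 200 nucleotides into the first gene, then amplify with a nested primer. Sequence ten or more clones per band, or the whole amplicon pool, since both promoters may fire.

Expect to be within one or two nucleotides, with some ambiguity from untemplated additions.

Processed ends are common in Bacillus, so confirm true starts by ligation-based RACE with and without RNA 5′ polyphosphatase. Primary ends are enriched by treatment and should lie about seven bases downstream of a −10 box.

For relative promoter use, FAM primer extension with capillary analysis is better, but needs 10 to 20 µg of RNA. Check SubtiWiki first, as your start may already be mapped.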